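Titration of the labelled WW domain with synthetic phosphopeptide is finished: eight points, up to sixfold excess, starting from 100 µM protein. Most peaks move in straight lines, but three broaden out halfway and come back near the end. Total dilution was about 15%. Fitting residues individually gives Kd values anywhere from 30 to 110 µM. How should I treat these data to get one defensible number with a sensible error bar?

Fit the well-behaved residues globally, with one shared Kd and a separate maximum shift for each. Individual fits scatter because those two parameters trade off, and you have probably reached only about 90% saturation.

1. Calculate the actual protein and peptide concentrations at every point, since 15% dilution matters. Use the quadratic binding equation, because the protein concentration is comparable to Kd.
2. Combine shifts as the square root of the summed squares of the proton change and 0.14 times the nitrogen change. Keep resolved, straight-moving peaks whose total shift is well above noise, say over 0.03 to 0.05 ppm.
3. Leave out the three that broaden. They are most likely in intermediate exchange because their shifts are large, so their positions don't reliably track occupancy. Still include them when mapping the site.
4. Inspect the residuals. Neighbouring residues that deviate together could indicate a second site, while drifting histidines suggest the peptide changed the pH.
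5. Bootstrap over residues about 1,000 times for a 95% interval, and check that dropping any one titration point changes little.
6. Refit with each stock concentration at its plausible limits, and fold that into the error. Peptide concentration often dominates, so measure it by quantitative NMR or amino acid analysis if it came from weight.

Report the global Kd, interval, residue count and exclusions, stating that it comes from one titration. For a cross-check, lineshape fitting in TITAN can use the broadened peaks too.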